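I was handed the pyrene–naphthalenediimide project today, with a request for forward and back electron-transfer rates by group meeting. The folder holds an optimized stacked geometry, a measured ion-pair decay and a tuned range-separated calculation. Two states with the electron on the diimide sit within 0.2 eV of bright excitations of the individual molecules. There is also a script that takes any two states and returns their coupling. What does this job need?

My first thought is that the script will do for recombination, since the ground state is so distant. But it uses two-state fragment charge difference, whose numerator is the gap times the off-diagonal charge difference. If those bright neighbors contaminate that element, the gap amplifies the damage. I could be high by 30- to 100-fold, and the rate squares that. Separation couplings would probably stay within threefold either way. Good charge-transfer purity won't tell me which channels are safe.

So I need the multistate version. I'll build the donor-minus-acceptor charge matrix over the ground state and every low-lying excitation, bright ones too. I'll diagonalize it and separate eigenvalues near 0 from those near ±2. Then I'll rotate the Hamiltonian into that basis, rediagonalize inside each block and read the couplings between blocks. I'll keep adding states until recombination stops moving.

Experience elsewhere is mixed, so I shouldn't presume our stack is affected. I'll list the script's values beside the new ones and use the measured decay as an indirect check.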